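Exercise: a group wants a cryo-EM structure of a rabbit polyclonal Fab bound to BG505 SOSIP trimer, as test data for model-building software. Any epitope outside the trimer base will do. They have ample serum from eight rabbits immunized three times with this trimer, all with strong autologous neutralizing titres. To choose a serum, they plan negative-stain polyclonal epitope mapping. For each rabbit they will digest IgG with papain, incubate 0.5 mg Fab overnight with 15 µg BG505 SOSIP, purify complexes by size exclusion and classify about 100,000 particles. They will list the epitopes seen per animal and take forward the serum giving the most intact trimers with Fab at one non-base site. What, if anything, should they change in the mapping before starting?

The group needs one serum that gives an intact trimer with a Fab bound somewhere outside the base. The mapping therefore has to find a usable complex, and can afford to miss some of the antibodies in each rabbit.

Soluble trimers expose a very immunogenic base, so base-bound Fabs will probably appear in most samples. However, all eight sera neutralize the autologous virus strongly, and the base is not accessible on virions. That points to antibodies against other surfaces of the intact trimer, probably including the gaps in the BG505 glycan shield. Base Fabs generally should not block those sites, and classification can distinguish them.

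A more serious possibility is that some antibodies pull the trimer apart during the overnight incubation. The resulting protomers could be lost in size exclusion or discarded in classification, leaving their epitopes off the list. That would matter for a complete account of the immune response. Here, those antibodies would make poor candidates anyway, and ranking sera by intact complexes already selects against them. Disassembly would have to be extensive in all eight samples to defeat the plan, and nothing given suggests that.

Rare or weakly binding Fabs may also be missed, especially once papain removes the benefit of bivalent binding. Again, the bias is helpful, because a Fab that survives purification at good occupancy is what they want for cryo-EM. Half a milligram of Fab is a roughly two-hundredfold molar excess over trimer, so even a small specific fraction should give visible binding. About 100,000 particles should be enough to reveal the dominant sites.

Finally, Fabs sharing an epitope can differ in sequence and blur the eventual high-resolution density. That is inherent in a polyclonal sample, and no adjustment to negative-stain mapping would resolve it.

I would change nothing and run the mapping as written, taking forward the serum their rule selects. They should just read the lists as epitopes seen on intact trimers. I am quite confident that at least one rabbit will provide a suitable complex, though less sure what resolution it will eventually reach.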